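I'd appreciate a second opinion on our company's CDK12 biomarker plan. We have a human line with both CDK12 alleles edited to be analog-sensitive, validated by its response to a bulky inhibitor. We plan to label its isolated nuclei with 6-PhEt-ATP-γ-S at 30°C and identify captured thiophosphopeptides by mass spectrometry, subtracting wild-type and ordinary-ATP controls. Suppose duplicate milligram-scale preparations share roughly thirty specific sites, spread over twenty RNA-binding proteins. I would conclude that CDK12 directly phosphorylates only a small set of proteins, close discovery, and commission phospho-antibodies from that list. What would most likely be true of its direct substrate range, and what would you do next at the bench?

Thirty reproducible sites on RNA-binding proteins look like a selective kinase coupled to RNA processing. Editing both alleles removes competition from unmodified CDK12, and the controls cover analog use by other kinases and nonspecific capture. Inhibitor sensitivity does not guarantee efficient analog use, but specific labeling shows some occurs. I expect most of these sites are real.

Could a kinase with many substrates give the same short list? Milligram duplicates reduce random losses, but they repeat systematic ones. Standard covalent capture loses cysteine-containing peptides, and trypsin handles the Pol II CTD poorly, so even the best-known substrate is largely invisible.

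The nuclei worry me more. Thiophosphate can only enter a vacant site, so anything CDK12 already phosphorylated in the cell stays unlabeled until it turns over. Isolation also drains nucleotides and soluble proteins, halting elongation. CDK12 normally meets substrates as transcription and RNA processing proceed, whereas in stalled nuclei, with a slowly transferred thiophosphate, it may label mainly its immediate neighbors. That would produce just this reproducible cluster of RNA-binding proteins, so the result cannot establish narrow specificity.

I think the direct range is probably considerably broader than twenty proteins, though I cannot put a number on it. I would keep discovery open and next label nuclear extract that has been dephosphorylated, with the phosphatase then removed or inhibited, adding active analog-sensitive CDK12 with cyclin K and running wild-type kinase in parallel. A much longer list would suggest that occupancy, access or kinase activity limited the original screen. Because extracts permit unnatural encounters, I would commission antibodies only against sites from either list that also fall promptly after bulky inhibitor treatment of intact edited cells, while holding steady in wild-type cells.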